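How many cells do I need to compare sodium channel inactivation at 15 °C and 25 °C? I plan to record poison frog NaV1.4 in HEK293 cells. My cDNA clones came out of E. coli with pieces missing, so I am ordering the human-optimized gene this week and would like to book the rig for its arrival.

Shortened clones probably arise because bacteria that lose part of a burdensome insert outgrow the rest. Standard codon optimization can leave that problem intact, so change your order before planning cell numbers. What has worked for poison frog NaV1.4 is resynthesis with DNA as different from the original as possible. Choose the most dissimilar synonymous codon at each position, confirm that the protein is unchanged, and switch off the supplier's optimizer. The evidence is limited, so regrow and fully sequence the plasmid. Then estimate your sample size from pilot recordings.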